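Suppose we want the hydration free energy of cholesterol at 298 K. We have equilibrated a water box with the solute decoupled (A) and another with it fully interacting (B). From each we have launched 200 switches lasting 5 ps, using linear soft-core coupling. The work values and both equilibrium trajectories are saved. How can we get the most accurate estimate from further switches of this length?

Begin with what generates the work. In A, water fills the space cholesterol will occupy, making ΔU = U_B−U_A large. Linear coupling weights B's forces by λ regardless, so water lingers and is expelled late and irreversibly.

We therefore want a weight w that rises whenever ΔU exceeds a target E. With β = 1/kT, tilt the odds:

w/(1−w) = [λ/(1−λ)]exp[−sβ(ΔU−E)].

The desired response requires s < 0. Integrating ∂U/∂ΔU = w gives the enveloping distribution sampling potential:

U = U_A − (sβ)⁻¹ ln[1−λ + λexp(−sβ(ΔU−E))].

Trapped water now strengthens its own repulsion, and the cavity opens sooner.

The target should travel between the equilibrium means of ΔU, so E = (1−λ)μ_A + λμ_B. The response should span the range visited, including the standard deviations, so s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Retain soft-core interactions and compute these statistics with the switching energy definitions.

The derivation leaves α open. Start at −10 and compare pilot dissipation, (⟨W_forward⟩ + ⟨W_backward⟩)/2, with the linear runs. Count the offset's motion as work. Since the path ends at U_B−μ_B, add μ_B to the Bennett acceptance ratio estimate.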